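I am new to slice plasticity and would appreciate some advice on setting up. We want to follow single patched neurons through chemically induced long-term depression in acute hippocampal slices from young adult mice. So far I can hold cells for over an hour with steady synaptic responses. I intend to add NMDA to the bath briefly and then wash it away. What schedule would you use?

Use three primed lines with matched delays, all carrying artificial cerebrospinal fluid with 1.3 mM magnesium and 1 mM ascorbate, at 3 mL/min and 32°C. After the baseline, give 20 µM NMDA for 3 minutes, change directly to 100 µM APV for 5 minutes, and finish in drug-free fluid.

The immediate antagonist step deserves the most care. Even this brief exposure can depolarize some neurons for good if you merely wash. The likely reason is that NMDA leaves tissue slowly and keeps driving receptors that depolarization has freed from magnesium block. Analyzing only the survivors could skew your answer.

With APV afterward, cells should fire for a few minutes, settle near their original potential, and show responses roughly 30% smaller at an hour. Compare them with equally long recordings given only APV.

This is a practical recipe whose components have not been tested separately, so keep a count of failed recoveries. Persistent failures call for checking whether APV is late, while absent depression suggests that it is early or carrying over.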